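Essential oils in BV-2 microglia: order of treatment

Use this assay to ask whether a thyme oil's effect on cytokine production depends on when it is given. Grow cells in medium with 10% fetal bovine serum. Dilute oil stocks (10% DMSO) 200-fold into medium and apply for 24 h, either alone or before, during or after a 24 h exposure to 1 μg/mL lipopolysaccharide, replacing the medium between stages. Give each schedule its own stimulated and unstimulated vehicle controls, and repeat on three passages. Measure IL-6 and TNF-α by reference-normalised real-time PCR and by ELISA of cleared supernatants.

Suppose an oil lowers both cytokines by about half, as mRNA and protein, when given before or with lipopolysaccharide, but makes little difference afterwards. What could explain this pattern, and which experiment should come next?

Your final DMSO concentration is 0.05%, well below what usually troubles BV-2 cells, and each schedule has matched vehicle controls, so the carrier is no credible source of a twofold difference. Toxicity from the oil deserves more thought because thyme phenols disrupt membranes. However, simply losing half the cells would not halve reference-normalised mRNA, and it should also lower secreted cytokine in the post-treatment arm. Your pattern argues against killing as the main cause.

The schedules do sample different phases of the response. Lipopolysaccharide activates NF-κB and MAP kinases within minutes, and much cytokine transcription occurs in the first hours. Oil added after 24 hours and a medium change meets a response that is already established or fading. If that arm's stimulated control has fallen close to its unstimulated control, the null result says little. If it remains well above, the residual production really is relatively insensitive.

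The likeliest explanation is that the oil dampens induction of the response, with little effect once that phase has passed. Pretreatment could work through a lasting cellular change or through lipophilic constituents retained after the medium change.

Next, I would run an early signalling time course after oil or vehicle pretreatment and washing. Measure IκBα loss, nuclear p65 and p38 phosphorylation at roughly 0, 15, 30, 60 and 120 minutes after lipopolysaccharide, then cytokine mRNA at 3–6 hours, with parallel live-cell counts. Weaker signalling would place the effect at or near the receptor pathway, while intact signalling with less mRNA would point to transcription or message stability.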